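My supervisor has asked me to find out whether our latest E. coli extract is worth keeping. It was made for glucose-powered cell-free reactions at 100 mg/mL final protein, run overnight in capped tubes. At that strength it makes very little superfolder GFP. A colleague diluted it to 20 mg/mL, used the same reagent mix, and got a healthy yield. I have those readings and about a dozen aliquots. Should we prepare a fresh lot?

The extract works when diluted, and both reactions got identical nucleoside triphosphates (NTPs). That makes me suspect the recipe. Denser extract needs more NTPs, so a fresh lot would probably disappoint in the same way, even with magnesium adjusted.

I'll recheck the protein concentration and dose NTPs separately from the mix. One dose means 1 mM ATP, 1 mM GTP, and 0.67 mM each of CTP and UTP. Both 20 and 100 mg/mL get one, two or three doses, going up to six if output is still growing. Glucose has its own optimum, and the evidence is too slim for me to guess it. I expect high doses to hurt the dilute tubes while helping the dense ones.

Then I'll rebalance magnesium, counting the extract's share and about 3.3 mM of chelating nucleotide per dose. Because the extract itself glows, I'll compare unboiled SDS-PAGE bands with pure GFP on the same gel.

If the dense tubes approach the dilute yield on two different days, we keep the lot.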